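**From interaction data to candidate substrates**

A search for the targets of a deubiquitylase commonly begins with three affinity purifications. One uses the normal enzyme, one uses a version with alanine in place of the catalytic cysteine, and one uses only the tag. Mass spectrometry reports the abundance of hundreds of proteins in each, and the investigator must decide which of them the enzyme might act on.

Compare each enzyme with the tag separately, and accept proteins passing either comparison, initially at twofold enrichment and a 5% false discovery rate. Retain those that bind only the normal enzyme. Requiring enrichment in the mutant can discard true substrates, because the mutant may lose them, probably when free ubiquitin plugs its active site. Evidence for this is limited to qualitative work on one enzyme, so blot your own pulldowns for ubiquitin. Strong mutant-specific bands at 8–17 kDa are a reason to test wild-type-only binders first.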